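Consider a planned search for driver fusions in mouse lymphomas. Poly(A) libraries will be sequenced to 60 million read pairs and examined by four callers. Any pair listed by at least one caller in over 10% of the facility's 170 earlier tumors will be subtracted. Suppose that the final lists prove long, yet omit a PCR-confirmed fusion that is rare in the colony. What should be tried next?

Begin with the rule that one listing is enough to count. A background estimated this way grows with the false alarms of the worst instrument. Subtracting it can remove true signals that this instrument often mimics, while leaving its sporadic errors in place.

That combination occurs in human tumor analysis, and would explain both disappointments here. Check it by finding the confirmed pair in the unfiltered outputs. If several callers detect it in the positive tumor, but one supplies nearly all the earlier hits, the filter is at fault. Deeper sequencing would not restore the pair, and a looser cutoff would lengthen the lists.

In that event, reanalyze old and new tumors with caller identities attached, selecting for agreement first and rarity second. Try two of four votes within a sample, tuning against confirmed mouse fusions. Count earlier animals only when they meet that threshold, and discount a caller's vote for any pair that it alone reports frequently. Keep the 10% cutoff only if it lies well above the colony's commonest driver. Then rerun the positive tumor, with that animal excluded from the table, and check that the fusion returns in a shorter list.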